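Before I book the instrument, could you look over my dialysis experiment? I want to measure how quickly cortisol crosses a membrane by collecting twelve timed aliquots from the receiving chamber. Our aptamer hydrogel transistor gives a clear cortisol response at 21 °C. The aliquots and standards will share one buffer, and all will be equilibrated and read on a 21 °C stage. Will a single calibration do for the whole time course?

One calibration will do. What I look for with these devices is a difference in temperature between calibration and measurement. Warming or cooling can flip a cortisol aptamer's signal or remove it altogether, with no warning from the blank. If you were putting the sensor into a 37 °C chamber after calibrating on the bench, I would ask you to compare the direction and size of its response at both temperatures, using middle and near-saturating doses.

Your stage keeps everything at 21 °C, however, and the sensor works well there. The standards therefore experience the same conditions as the aliquots.

Prepare a blank and a series of standards spanning the concentrations you expect, and read them in triplicate. Fit one dose-response curve to the blank-corrected signals. Read the aliquots with the same settling time, diluting any that approach saturation in the same buffer, and include an occasional check standard for ordinary drift.

Go ahead and book the instrument, convert all twelve aliquots with that curve, and fit the transport rate from the resulting time course.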